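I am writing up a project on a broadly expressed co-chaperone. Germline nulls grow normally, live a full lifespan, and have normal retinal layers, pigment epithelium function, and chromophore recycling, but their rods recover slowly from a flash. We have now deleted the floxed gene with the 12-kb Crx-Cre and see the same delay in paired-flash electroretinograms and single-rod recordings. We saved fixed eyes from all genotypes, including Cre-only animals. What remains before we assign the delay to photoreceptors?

Stain your saved eyes to confirm that the protein is gone from photoreceptors. Use sections, because expression in the inner retina can hide a successful deletion on a whole-retina immunoblot.

You can keep the driver you have. The 12-kb line causes trouble when its additional activity in pigment epithelium and brain removes something those tissues cannot do without. Whorls, poor growth, and early death may then confuse the picture, and the 219-kb BAC-Crx-Cre is the better choice. Your germline nulls already lack this protein everywhere, yet they are healthy and their pigment epithelium works. Those tissues evidently tolerate its complete loss.

Finish with the ordinary littermate analysis. Estimate a recovery time for each mouse, averaging single-rod measurements within animals, and compare knockouts with Cre-negative flox/flox controls. Use the Cre-only group to check for an effect of the transgene itself. Count nuclear rows and measure outer segment length at the recording age to exclude degeneration. If the protein is absent and structurally intact rods still recover slowly, report a photoreceptor requirement.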